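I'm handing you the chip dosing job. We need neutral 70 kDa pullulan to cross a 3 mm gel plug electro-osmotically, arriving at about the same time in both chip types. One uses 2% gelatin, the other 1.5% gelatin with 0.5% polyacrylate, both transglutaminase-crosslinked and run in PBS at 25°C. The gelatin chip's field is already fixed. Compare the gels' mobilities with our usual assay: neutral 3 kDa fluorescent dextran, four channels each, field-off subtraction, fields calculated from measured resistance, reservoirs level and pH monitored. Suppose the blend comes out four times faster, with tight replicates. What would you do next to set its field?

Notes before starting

The arithmetic says to run the blend at a quarter of the gelatin chip's field. That holds if the dextran reports water movement and if pullulan keeps pace with the water equally well in both gels. Tight replicates do not establish either point.

The first looks sound. The dextran is specified as neutral, so its label should not be pulling it along electrophoretically. Level reservoirs and field-off subtraction cover pressure flow, and pH is watched. Polyacrylate's counterions raise conductivity, but the fields come from measured resistance, and lowering the field will reduce heating. I accept the fourfold difference for a small tracer.

The second bothers me. Polyacrylate supplies fixed charge, but it also threads extra chains through the pores and may associate with gelatin or alter its crosslinking and swelling. Both recipes total 2% polymer, yet gelatin bundles partly into helices, whereas polyacrylate contributes a lot of thin, extended chain for its mass. At 0.5%, I estimate spacings on the order of ten nanometres. The dextran is about three nanometres across and should slip through either gel. The pullulan is nearer fifteen, so it could be held back more in one than the other. Being flexible, it will probably cross, and the reduced gelatin content might compensate, but I cannot assume the retardation cancels. Nor will diffusion even things out, since pullulan would need a day or more to spread three millimetres unaided.

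So I will time the actual cargo before fixing the setting. I will run 70 kDa pullulan, lightly tagged with an uncharged label, through four channels of each gel, with gelatin at its fixed field and the blend at one quarter. Then I will multiply the blend's field by its half-maximal arrival time divided by the gelatin's. Unequal sieving is only a risk, and a quarter may prove close, but I would trust the setting from that one comparison enough to start dosing.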